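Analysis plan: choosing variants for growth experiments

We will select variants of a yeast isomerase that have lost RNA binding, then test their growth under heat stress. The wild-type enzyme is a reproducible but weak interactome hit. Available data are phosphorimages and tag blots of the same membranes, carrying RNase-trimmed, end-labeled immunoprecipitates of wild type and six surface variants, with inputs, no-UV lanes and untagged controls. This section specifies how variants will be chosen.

Ranking variants by label at the predicted mass is customary, but could select the wrong ones if a minor form migrating elsewhere does the binding. We will therefore match all UV- and tag-dependent radioactive bands to tag-reactive species, then compare variants species by species, using background-corrected counts divided by that species' unsaturated tag signal.

No form will count as cellular, even if present without UV, until lysate incubation and protease inhibitor tests exclude cleavage, particularly for faster bands. A blank main band alone will not qualify a variant as nonbinding, because labeling efficiency also affects signal.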